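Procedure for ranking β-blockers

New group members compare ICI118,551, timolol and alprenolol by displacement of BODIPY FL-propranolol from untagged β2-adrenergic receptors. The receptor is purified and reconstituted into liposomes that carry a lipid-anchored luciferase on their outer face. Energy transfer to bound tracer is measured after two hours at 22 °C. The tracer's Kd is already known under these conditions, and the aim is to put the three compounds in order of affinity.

Run this assay at 22 °C as written. Ice is called for when ICI118,551 is titrated on live cells, where low doses can increase the signal even with endocytosis blocked, conceivably because internal receptors move to the surface. Liposomes contain only the receptor put into them and have no machinery for delivering more, so that concern does not apply.

1. Dispense equal amounts of one liposome batch, so that all compounds face the same receptor density.
2. Add tracer and each dilution series. Reserve wells for no tracer, tracer alone and saturating competitor to establish the assay window.
3. Wait the usual two hours. For each new compound, verify that a later reading gives the same IC50, since slow binders can otherwise look weak.
4. Supply substrate and read unwashed wells to preserve equilibrium.
5. Remove the no-tracer background, scale to tracer alone, and fit one-site curves. Here the specific signal can be read as tracer occupancy.
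6. Rank by Ki = IC50/(1 + [tracer]/Kd), which corrects for tracer competition. The smallest Ki marks the tightest binder.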